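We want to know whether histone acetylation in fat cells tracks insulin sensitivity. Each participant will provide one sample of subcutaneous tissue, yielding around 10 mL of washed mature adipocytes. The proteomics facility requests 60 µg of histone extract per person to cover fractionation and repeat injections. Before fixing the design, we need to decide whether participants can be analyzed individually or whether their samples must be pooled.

The conventional plan would be to purify nuclei, extract them with acid and pool any samples that fall short. With adipocytes, that route can forfeit half to two thirds of the available protein. You could end up sacrificing individual measurements because of an avoidable loss.

The amount delivered to the facility follows from the steps taken:

Histone delivered = histone in cells × fraction surviving nuclear isolation × fraction recovered afterwards.

Putting whole cells straight into acid eliminates the first loss. The cost in purity is modest because each cell is over 95% fat, which floats away, and acid precipitates most nonbasic protein. Expect about 80–140 µg of extract, roughly two thirds histone by staining. That meets the request, whereas a third to a half of it often would not.

Plan on individual analyses, using this preparation:

1. Drain the cells and add 0.33 M sulfuric acid. Try one packed-cell volume, as the best ratio is unknown. The resulting molarity is 0.33 × A/(A + W), where A is acid volume and W is residual water, excluding fat.
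2. Homogenize at once with five Dounce strokes.
3. Centrifuge for 10 minutes at 250 × g and take off the oil.
4. Resuspend the pellet in its own aqueous supernatant and move everything to a fresh tube, because histones may be in both.
5. Rotate gently for 2 hours at 4°C.
6. Clear at 100,000 × g for 60 minutes at 4°C, then precipitate the soluble protein with 25% trichloroacetic acid.

These expectations rest on limited evidence, so confirm them on spare cells before committing. Measure the precipitated protein by Bradford assay, and compare H3 and H2B immunoblot signals from matching cell equivalents of extract and starting cells. Retain the facility's chromatographic fractionation if you need comprehensive coverage of modifications.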